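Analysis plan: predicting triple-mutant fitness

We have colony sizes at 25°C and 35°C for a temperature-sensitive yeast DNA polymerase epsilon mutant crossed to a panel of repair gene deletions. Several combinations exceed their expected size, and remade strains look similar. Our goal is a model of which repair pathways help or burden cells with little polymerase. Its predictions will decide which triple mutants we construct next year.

An unexpectedly large colony can form because cells tolerate a polymerase shortage or because they no longer have one. Many temperature-sensitive proteins are unstable, and a mutagenic allele can both generate and select variants that restore them, even at 25°C. Remade strains face the same pressure. Fitting all scores directly could therefore turn neutral or harmful deletions into beneficial ones and carry those errors into the predictions. How often this happens is unknown, so we will check the inputs.

1. Protein measurement will precede any fitting. We will grow the wild type, the single mutant and the scored isolates at 25°C, shift them to 35°C until the single mutant's protein is depleted, and immunoblot with a loading control.

2. Isolates with protein restored relative to the single mutant will be recorded as such and withheld from the model, since they do not represent the shortage being modeled.

3. For each apparent rescue, we will delete a second gene dedicated to that pathway. Unchanged growth will count against a pathway effect.

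4. We will dissect fresh tetrads for influential interactions, including neutral scores where we expected lethality. Rare survivors will be blotted as possible suppressed strains.

5. We will backcross rescued isolates, add back the deleted gene and sequence the polymerase allele. Rescue that separates from the deletion points to another mutation. We will not assume one beforehand, because the deletion itself might raise protein levels.

A pathway will enter the model as a burden only if the protein stays low, the second deletion agrees, and rescue follows the deletion and is reversed by complementation. The genetic tests remain necessary because a blot misses restored activity and bypass. If the mutant protein proves stable but inactive, they alone will decide. Triple mutants will be chosen from the resulting fit.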